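Can a label obstruct the thing it tracks? EdU is a DNA building-block analogue used to mark replication. At a dose that normal yeast tolerates, it can severely impede replication in a chromatin assembly mutant, for unknown reasons. A dose proven in one setting may therefore become a treatment in another.

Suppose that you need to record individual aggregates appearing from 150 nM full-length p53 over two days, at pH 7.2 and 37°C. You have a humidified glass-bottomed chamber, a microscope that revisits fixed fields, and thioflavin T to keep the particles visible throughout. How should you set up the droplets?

Like EdU during copying, this dye is present while its target is being built. Its familiar doses also come from elsewhere: 5 µM from endpoint staining and 20 µM from plate readers. With dilute p53, just 10 µM suppresses assembly, possibly by binding growing species, so you would underestimate aggregation. Use the least dye that permits detection, without aiming for a molar excess.

1. Start at 1 µM, which shows p53 aggregates without significant interference.
2. Grow parallel reactions in 0, 0.5, 1, 5 and 10 µM dye.
3. Equalise the dye at the endpoint, then compare counts, areas and intensities.
4. If live images are faint, average about 50 frames of 50 ms.
5. Adopt the lowest dose that allows live detection and matches dye-free growth.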